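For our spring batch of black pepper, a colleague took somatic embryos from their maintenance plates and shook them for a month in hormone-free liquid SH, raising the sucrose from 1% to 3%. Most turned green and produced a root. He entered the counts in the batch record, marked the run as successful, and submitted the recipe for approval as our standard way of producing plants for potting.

Before approval, replace all the sucrose in the conversion medium with 30 g/L glucose, keeping 1% sucrose for multiplication. His counts overlook root strength. Sucrose leaves pepper plantlets with weak taproots, and only about half can be expected to establish, even after further rooting on charcoal medium. Glucose builds thick, branched roots, and losses after direct potting should be slight. Since this rests on one laboratory's work, he should carry at least three flasks per sugar through hardening and compare established plants per starting embryo.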